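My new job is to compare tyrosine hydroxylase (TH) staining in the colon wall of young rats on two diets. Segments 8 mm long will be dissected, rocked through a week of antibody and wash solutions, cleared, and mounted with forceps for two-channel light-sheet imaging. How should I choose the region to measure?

That is a lot of handling for something built in layers. A weakly held one could lift, leaving me to measure what lay beneath. Never-dried coatings on filtration membranes can float off in water, probably for want of close contact with their support.

Neonatal mouse gut can lose its outer muscle and myenteric plexus with hardly a visible sign. In rat colon this is only a suspicion, but I could end up blaming diet for missing fibers.

To settle it, I'll code the samples, render autofluorescence and TH as 3D surfaces, and look all round for edges where muscle stops. I'll measure only where both myenteric and submucosal plexuses are complete, keeping dim areas whose layers are intact. I'll also cut out bright bundles entering from outside, with TH displayed so that I can follow them.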